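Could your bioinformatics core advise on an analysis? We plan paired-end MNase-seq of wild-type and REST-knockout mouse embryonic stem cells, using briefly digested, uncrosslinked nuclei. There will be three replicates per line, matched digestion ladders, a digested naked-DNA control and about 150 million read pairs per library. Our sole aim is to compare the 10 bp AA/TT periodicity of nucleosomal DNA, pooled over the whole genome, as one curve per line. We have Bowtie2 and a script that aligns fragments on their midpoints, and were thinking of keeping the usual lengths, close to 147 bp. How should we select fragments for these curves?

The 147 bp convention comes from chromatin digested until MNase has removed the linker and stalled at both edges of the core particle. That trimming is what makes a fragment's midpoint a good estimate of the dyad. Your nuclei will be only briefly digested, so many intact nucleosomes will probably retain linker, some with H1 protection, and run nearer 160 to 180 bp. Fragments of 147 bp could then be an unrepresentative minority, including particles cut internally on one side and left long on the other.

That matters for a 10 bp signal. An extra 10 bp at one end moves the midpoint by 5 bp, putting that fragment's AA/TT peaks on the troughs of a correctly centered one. Which lengths leave the least room for that error? A 170 bp fragment carries over 20 bp of linker, divided between its ends in an unknown way, whereas an intact core of 147 bp carries none. Some core-length fragments will be off center, but they remain the best candidates. Their scarcity is affordable, since even 1% of 150 million pairs gives 1.5 million per library. Matched ladders should make the selection similar in both lines, and the naked DNA will show what cutting preference alone produces.

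Could other particles pass as nucleosomes? In lightly digested chromatin, large bound complexes such as REST's can protect fragments approaching this size, although results differ between laboratories and you would need to check before profiling those sites. Your curves, however, pool the whole genome. Thousands of REST sites carry almost no weight among more than ten million nucleosomes.

Go ahead with the usual selection. Keep properly paired, confidently mapped fragments of about 145 to 149 bp, use that window for every library, and run your midpoint script as planned.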